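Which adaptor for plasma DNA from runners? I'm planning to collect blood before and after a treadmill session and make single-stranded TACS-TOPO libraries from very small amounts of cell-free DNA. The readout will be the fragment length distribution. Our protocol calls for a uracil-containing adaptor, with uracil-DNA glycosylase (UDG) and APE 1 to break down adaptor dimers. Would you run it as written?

Yes. That combination causes trouble when the sample's own uracils are part of the measurement. In TACS-TOPO libraries from ancient material, it removes the C-to-T damage signal at the 3′ ends of reads, which people rely on to show that the DNA is old. They need to forgo the enzymes and use an adaptor containing dSpacer, a stable residue with no base.

You are measuring the lengths of blood cell-free DNA fragments, which come from where the ends align. You have no uracil signal to preserve. What matters with so little material is keeping adaptor dimers from consuming your reads, and the dSpacer version is worse at that when input is very low. The digest gives dimer-free libraries from as little as tens of picograms of synthetic DNA.

After copying the sample strand, put 1 µL of UDG and 1 µL of APE 1 into every 50 µL of PCR mix. Incubate for 15 minutes at 37°C, move to 72°C for five minutes, and then denature and cycle. Keep your uracil adaptor and process the plasma as planned.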